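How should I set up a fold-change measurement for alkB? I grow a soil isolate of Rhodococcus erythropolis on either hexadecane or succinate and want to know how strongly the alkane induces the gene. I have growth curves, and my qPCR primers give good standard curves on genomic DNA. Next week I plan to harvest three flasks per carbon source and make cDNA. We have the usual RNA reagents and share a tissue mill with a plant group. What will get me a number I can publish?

An expression ratio from Rhodococcus depends on getting intact RNA out through a waxy, mycolic acid envelope, and a large dose of lysozyme does that reliably. Steel beads in a tissue mill usually give either no RNA or damaged RNA, probably through shearing, and uneven damage can distort your fold change. Settle the extraction first.

1. Pellet about 10 mg of wet cells per flask and draw off all the liquid. Soft hexadecane clumps need no wash.
2. Resuspend in 100 µL of **40 mg/mL lysozyme and hold at 37 °C for one hour**, without detergent. Keep both the dose and the time, since a brief, dilute treatment can fail outright.
3. Add the lysis buffer from a silica column kit and finish as the kit directs. Do not swap in TRIzol, which is unlikely to give intact RNA after this digestion.
4. Treat with DNase and include controls without reverse transcriptase, as DNA carryover can be heavy.
5. Look for A260/280 above 1.8, A260/230 of at least 2.0, and sharp 23S and 16S gel bands with an intensity ratio near 1.5. A smear or a ratio of 1 or less suggests degradation.

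Nearly all preparations should pass, but experience across kits is narrow, so pilot both carbon sources. With success rate p and independent failures, four flasks supply at least three good preparations with probability p⁴ + 4p³(1 − p). That is about 95% at p = 0.9. Grow five if p is nearer 0.8.

Then normalize to validated reference genes and calculate fold change as 2^(−ΔΔCq), provided your efficiencies are close to 100%. Strong induction should remain visible, but how much transcripts shift during the warm hour is unknown. If the difference is small, check it against cells stabilized at harvest before publishing.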